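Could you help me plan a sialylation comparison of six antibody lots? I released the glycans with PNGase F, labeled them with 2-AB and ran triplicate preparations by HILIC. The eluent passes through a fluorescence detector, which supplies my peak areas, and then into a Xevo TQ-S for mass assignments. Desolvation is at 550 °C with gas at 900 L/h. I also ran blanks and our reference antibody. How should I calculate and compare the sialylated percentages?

Use ordinary area normalization of the fluorescence trace, and keep your present source settings.

Heat and gas flow can bias a glycoform profile when the abundances come from ion signals, as in glycopeptide MRM. Sialic acid lost during spraying and drying then lowers the parent signal and raises that of a smaller form, even if changing cone voltage has no effect. Your areas are recorded optically before the glycans reach the source, so nothing that happens there can alter them. Each glycan carries one label, making fluorescence area approximately proportional to molar amount.

1. Inspect the blanks and mark reagent peaks for exclusion. Confirm that the largest sample peaks are within the detector's linear range and that the small sialylated peaks are above your quantitation limit.

2. Check that the reference antibody meets your usual limits for retention, resolution and glycan percentages. This also checks the release, labeling and cleanup.

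3. Integrate every chromatogram with the same baseline rules and peak windows.

4. Assign each peak from its retention and corresponding mass, allowing for the short delay between detectors. Report unresolved glycans as a combined peak.

5. Calculate each percentage as 100 × A/ΣA, where A is the peak's fluorescence area and the sum includes all glycan peaks.

6. Add the percentages of the sialylated peaks within each preparation. Keep separate monosialylated and disialylated totals if your specification calls for them.

7. Report the mean and standard deviation of the three preparations for each lot. Compare lots using differences with confidence intervals, for example from one-way ANOVA with Tukey's procedure, and judge those differences against your predefined acceptance range.

If the routine checks pass, the runs you already have are enough to complete the comparison.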